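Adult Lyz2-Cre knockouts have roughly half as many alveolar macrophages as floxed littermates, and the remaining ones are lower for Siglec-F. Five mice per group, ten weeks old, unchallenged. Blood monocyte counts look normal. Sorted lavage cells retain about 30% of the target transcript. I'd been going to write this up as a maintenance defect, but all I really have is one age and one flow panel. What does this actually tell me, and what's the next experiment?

You have evidence that the gene is needed for a normal adult alveolar macrophage population, but not yet that the defect is in maintenance. Lyz2-Cre is active as these cells mature around birth, so impaired maturation is my first bet. The alternative is ongoing loss with replacement by monocytes, which arrive low for Siglec-F. Normal blood counts exclude neither. The residual 30% transcript could reflect partial deletion or enrichment of escapers, so check the deleted allele in sorted cells.

Next, compare littermates at P3, P14 and four weeks, about five per genotype, alongside adults. Use digested lung with counting beads, and gate on CD64 and MerTK before examining CD11c, Siglec-F and CD11b, so that dim cells aren't missed. An early deficit points to development, while normal establishment followed by decline supports maintenance, provided the gene was already deleted. Ki67 and annexin V in the same samples will help separate poor renewal from death.

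Lyz2-Cre also deletes in some alveolar type 2 cells, which supply GM-CSF, so a mixed marrow chimera is the follow-up for showing a macrophage-intrinsic effect. Include Cre-only controls, since the knock-in disrupts Lyz2, and check lavage for turbidity and foamy cells, which suggest failing surfactant clearance.

For now, I would write "reduced numbers and altered phenotype of alveolar macrophages."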